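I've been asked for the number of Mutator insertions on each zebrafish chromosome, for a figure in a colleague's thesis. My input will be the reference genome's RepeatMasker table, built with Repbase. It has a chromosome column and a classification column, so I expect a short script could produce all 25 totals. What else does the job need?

I need evidence for the name first. Repbase's supposedly autonomous zebrafish Mutator entries don't match Mutator transposases, so my script could plot thousands of copies with none confirmed. I'll translate each family consensus in six frames and search trusted transposases from Mutator and other superfamilies, leaving these entries out of the references. A family enters the figure if its catalytic DDE domain best matches Mutator or it clearly links to a validated family. Clear matches elsewhere get reassigned, and the remainder get a separate "unconfirmed" table. If nothing qualifies, I'll send back "none confirmed".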